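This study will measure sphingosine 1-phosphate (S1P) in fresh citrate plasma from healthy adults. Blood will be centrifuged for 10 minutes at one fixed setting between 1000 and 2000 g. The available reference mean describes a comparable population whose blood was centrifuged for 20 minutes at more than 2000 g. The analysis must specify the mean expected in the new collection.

We will not assume that gentler centrifugation yields more S1P. Moderate spins can eliminate most platelet-associated S1P, while prolonged hard spins can add a little, possibly through erythrocyte compression.

Because platelet removal varies among laboratories for unknown reasons, both preparations will be counted first. Only confirmed depletion will justify predicting a mean modestly below the reference. Platelet-rich plasma should instead read higher.

Published findings conflict, so we will verify the direction by processing each donor's blood both ways. The final expectation will be the reference mean multiplied by exp(mean(ln(new/reference))), reported with a confidence interval.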